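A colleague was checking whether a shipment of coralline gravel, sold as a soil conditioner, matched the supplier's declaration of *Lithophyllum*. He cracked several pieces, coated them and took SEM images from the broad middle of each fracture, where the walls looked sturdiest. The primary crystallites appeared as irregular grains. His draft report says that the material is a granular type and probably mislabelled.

These images cannot support that conclusion. The middle is mostly perithallus, which often looks granular in genuine *Lithophyllum*. He should find hypothallus, at the original attachment surface or across a buried conceptacle roof, and inspect the outermost wall between filaments for face-on rhomboids in several cells. Epithallial grains would be equally inconclusive. If only grains outside the hypothallus are available, he should write "undetermined".

This practice is thinly supported, with mixed outcomes between laboratories, so he should test it on similarly processed, sequenced material before challenging the supplier.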